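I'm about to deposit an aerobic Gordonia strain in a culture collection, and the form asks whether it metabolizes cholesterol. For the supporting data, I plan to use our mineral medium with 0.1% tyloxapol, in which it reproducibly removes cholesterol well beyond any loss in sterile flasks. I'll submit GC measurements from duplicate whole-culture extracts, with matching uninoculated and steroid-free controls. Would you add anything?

Your plan is sufficient. Other formulations become necessary when an actinobacterium appears inactive, since some work only with a particular carrier or also need extra substrate. Yours already removes cholesterol reproducibly with tyloxapol, so testing methyl-β-cyclodextrin could not change your answer.

Run the duplicates and controls in that medium, and compare the cholesterol recovered from live and sterile flasks. Keep the wording to metabolism, as a claim of growth would also require protein gain over the steroid-free control. Answer yes on the form, and state the medium and tyloxapol concentration.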